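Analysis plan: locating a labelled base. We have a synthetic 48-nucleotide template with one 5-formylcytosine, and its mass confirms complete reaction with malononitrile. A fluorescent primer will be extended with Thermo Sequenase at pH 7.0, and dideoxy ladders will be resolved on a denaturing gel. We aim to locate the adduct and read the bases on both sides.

Reactions will contain 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM each. The adduct's reputation for reading as T suggests supplying extra dATP. At this pH, however, the enzyme inserts either A or G, and it pauses after A. Extra dATP would therefore strengthen the truncation bands in every lane.

Each 10 µL reaction will hold 3 pmol primer, 4 pmol template and 2 U enzyme, and will run for two hours at 60 °C. Four separate tubes will receive 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. A fifth will receive 112.5 µM 3,7-dideaza-ddATP, which pairs with the adduct, and a sixth will have no terminator.

We will call the adduct only where the fifth lane has a strong band beyond that in the sixth. A ddGTP band there will not count as evidence of ordinary C. If pausing remains heavy, we will reduce dATP:dGTP further, scaling each canonical terminator with its dNTP and watching for new stops at template T. Calls will be qualitative.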